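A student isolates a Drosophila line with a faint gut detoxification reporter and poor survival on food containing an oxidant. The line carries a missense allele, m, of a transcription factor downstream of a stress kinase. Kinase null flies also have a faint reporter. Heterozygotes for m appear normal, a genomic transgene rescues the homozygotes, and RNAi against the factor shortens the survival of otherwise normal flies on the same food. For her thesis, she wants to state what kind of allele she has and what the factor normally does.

Question 1. Do these observations show that she has disabled an activator, and what should she test first?

Answer. They leave it open. Some factors repress until a signal turns them into activators. A version stuck repressing can be recessive and rescuable, perhaps because normal protein outcompetes it. Both constant repression and absence prevent induction, so both harm survival.

Her most informative experiment is RNAi in m/m itself, alongside wild type, with matched empty-vector controls. She should verify depletion and score fluorescence and survival separately. A restored reporter means the mutant product actively causes the defect. Survival should recover only toward the null level.

Question 2. How can she establish the allele's class?

Answer. She needs nulls, preferably two independent ones. If RNAi restores fluorescence, she can mutagenize the line, screen for bright flies and look for stop codons within the gene. She then compares m/m, m/+, m/null, null/+ and null/null with wild type. If m/m and m/null are both worse than null/null, the product has a harmful activity, however normal m/+ looks. If m matches the null or is milder in every readout, and effective knockdown does not revert it, it is a loss of function. Meanwhile, she should report only a recessive missense allele and its phenotypes.

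Question 3. How can she determine the normal protein's role?

Answer. She should measure several endogenous targets in nulls and wild type, with and without oxidant. Lost induction shows a positive role. Normal basal expression leaves repression possible, because resting signaling may already relieve it.

Next she combines the factor null with the kinase null. Restored basal expression shows that the factor represses when signaling is absent, which together with lost induction supports a switch. The double should resemble the factor null, and weaker suppression suggests other kinase outputs. Adding back the wild-type factor should lower expression again.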